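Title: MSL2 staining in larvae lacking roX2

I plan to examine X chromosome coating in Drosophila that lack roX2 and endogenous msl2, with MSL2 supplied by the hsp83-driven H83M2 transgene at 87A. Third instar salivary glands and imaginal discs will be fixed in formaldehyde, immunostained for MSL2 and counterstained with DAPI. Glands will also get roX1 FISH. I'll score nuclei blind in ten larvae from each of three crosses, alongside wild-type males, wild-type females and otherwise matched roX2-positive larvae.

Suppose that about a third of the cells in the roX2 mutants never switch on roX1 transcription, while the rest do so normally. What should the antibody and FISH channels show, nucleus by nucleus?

Several things could imitate a nucleus that never activated roX1. Formaldehyde can mask epitopes and restrict probe access, while blocking serum can carry RNase. These would tend to affect whole preparations or deeper tissue, including your matched controls, and RNA loss after fixation would leave the MSL2 territory intact. They are unlikely to remove both signals from a scattered third of nuclei.

The transgene could also be silenced in patches by neighbouring chromatin, removing MSL2 and, with it, much roX1 expression. However, 87A is euchromatic and hsp83 is broadly active. Silencing on this scale would also appear in your roX2-positive larvae carrying the same insertion, so uniform coating there disposes of it.

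Expect a mosaic, with the two channels agreeing nucleus by nucleus. About two thirds of gland nuclei should show a bright MSL2-coated X with overlapping roX1, because roX1 alone supports coating. The remaining third should have neither roX1 signal nor a coated X, since they have no roX RNA. They need not be blank for MSL2, which can persist at a few X sites, some autosomal sites and the chromocentre, so score territories rather than total brightness. Discs should show corresponding patches with and without territories, although their proportions may shift as cells compete. Record sex, because losing compensation handicaps male cells but relieves transgenic female cells. Wild-type males and matched roX2-positive larvae should be coated essentially throughout, and wild-type females should show neither signal.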